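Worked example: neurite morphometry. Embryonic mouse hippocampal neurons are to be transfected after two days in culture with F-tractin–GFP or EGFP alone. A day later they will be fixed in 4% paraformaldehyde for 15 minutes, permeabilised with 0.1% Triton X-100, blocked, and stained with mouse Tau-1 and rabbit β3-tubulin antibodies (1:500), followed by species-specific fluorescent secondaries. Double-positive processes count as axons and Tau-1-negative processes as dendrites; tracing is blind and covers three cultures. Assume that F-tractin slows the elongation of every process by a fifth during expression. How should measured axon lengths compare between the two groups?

Let's draw the timeline. We transfect on day two and fix on day three, so each measured axon consists of its earlier length plus one day's growth. Only growth after the probe appears is slowed. As a rough illustration, if an axon measures 80 µm when expression begins and would add another 80, we get 160 µm with EGFP and 144 µm with F-tractin, a 10% deficit.

Could Tau-1 mislead us? In young neurons it can label minor processes, and an actin probe might delay polarisation. To hide or reverse the difference, we would need to lose short axons preferentially from the F-tractin group, or count more minor processes as axons in controls. By day three, however, most hippocampal neurons have one clearly longer process with distally enriched Tau-1. Both groups receive the same stain, and modestly slower elongation gives us little reason to expect tau redistribution. Misclassification should mainly add scatter.

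We therefore expect shorter axons with F-tractin. The deficit should be a fifth of the length that controls add during expression, so less than a fifth of total length and plausibly around 10–15%.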